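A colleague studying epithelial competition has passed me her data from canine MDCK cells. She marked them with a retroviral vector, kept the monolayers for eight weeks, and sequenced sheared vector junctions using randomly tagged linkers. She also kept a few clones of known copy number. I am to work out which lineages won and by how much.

The usual route is BLAT at 95% identity followed by shear-length counting, but it can erase or shrink a winner. A flank that differs from the dog reference can fail nearly all its reads together, and large clones run out of lengths even with correction. I will use BWA-MEM without that cutoff, filtering on mapping quality and an exact three-base match at the junction. Each site's share will be its distinct tags over the total across sites. Evidence comes from just one cell line, so I will first confirm that her known clones appear at their expected fractions.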